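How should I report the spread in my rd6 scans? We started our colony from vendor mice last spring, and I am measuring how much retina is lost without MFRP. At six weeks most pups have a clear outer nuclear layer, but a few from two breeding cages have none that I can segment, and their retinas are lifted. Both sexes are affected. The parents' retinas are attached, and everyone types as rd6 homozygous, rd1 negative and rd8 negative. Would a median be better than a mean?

Hold off on either summary, because you may be pooling two genotypes. An outer nuclear layer that is gone at six weeks is much too fast for rd6 alone. Test for *Pde6b* rd10, which can be present in vendor-derived rd6 mice. Your negative rd1 result covers exon 7, whereas rd10 is in exon 13.

Amplify exon 13 from the parents and pups, and Sanger sequence position c.1678. Reading the coding strand, a lone C is wild-type, a double C/T peak is a carrier, and a lone T is homozygous. If rd10 is responsible, the severe pups will read T and their parents C/T. Carriers have attached retinas, but a pair of them gives roughly one homozygote in four.

Then test all your breeders, keep only rd6 homozygotes free of rd1, rd8 and rd10, and take your estimate from their offspring. Scan those litters at four and six weeks as a backstop.

How often rd10 occurs is unknown. If exon 13 is normal, sequence whole genomes of affected and unaffected relatives instead of guessing another gene.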